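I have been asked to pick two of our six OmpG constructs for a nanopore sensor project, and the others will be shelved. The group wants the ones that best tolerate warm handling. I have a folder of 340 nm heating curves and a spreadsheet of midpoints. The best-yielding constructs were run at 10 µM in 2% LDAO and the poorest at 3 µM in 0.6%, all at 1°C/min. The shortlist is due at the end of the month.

My shortlist will only be useful if those midpoints reflect the constructs. With 1% LDAO at about 43 mM, every sample has roughly 8,600 detergents per protein. That looks fair, but the absolute concentrations span more than threefold. Raising both together can lift a barrel's midpoint, apparently because the detergent's protection outweighs the added protein, even when micelles are already plentiful. I could end up selecting for yield.

Can I correct the spreadsheet with a protein titration? At constant detergent, more protein will probably lower the midpoint, so that correction could have the wrong sign. I need two series on my most plentiful construct.

First, I will hold LDAO at 1% and use 5, 10, 15 and 25 µM protein. Second, I will hold the ratio and double both components stepwise from 2.5 µM in 0.5% to 20 µM in 4%. Before heating, I will take circular dichroism spectra and look for oligomers, watching the dilute end for altered folding.

Both series get scanned at 0.5, 1, 2 and 5°C/min against blanks with the same LDAO. I will fit A(T) = A0 + ΔA/[1 + exp((Tm − T)/w)], where A0 is the baseline, ΔA the rise, Tm the midpoint and w the width. A flat trace gets no number.

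From plots of Tm against concentration and rate, I will choose a low protein concentration with good folding, a finished transition and linear trends. That may well be 5 µM, 1% and 1°C/min. Then all six constructs get rerun at exactly those settings, from independent refoldings. The evidence for this behavior is narrow, so my own plots must tell me its size in OmpG.

Finally, I will run melts at 215 nm, expecting midpoints a few degrees above the scattering ones. I will shortlist from the new runs and describe the ranking as resistance to aggregation, since irreversible scans cannot give equilibrium stability.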